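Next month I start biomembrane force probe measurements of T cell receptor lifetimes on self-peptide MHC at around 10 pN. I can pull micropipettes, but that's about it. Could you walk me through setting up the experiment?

Start with a known agonist, such as OVA for OT-I cells, because self-peptide events can be rare and brief enough to resemble background. Ideally, spend a few days in a working BFP lab first.

Biotinylate red cells, and coat roughly 2 µm streptavidin glass beads with biotinylated pMHC. Forge pipettes with bores around 2 µm for the red cell, 1 µm for placing beads and 2 to 4 µm for the T cell. Block with about 1% BSA, and seal the chamber's open sides with mineral oil against evaporation.

Aspirate a swollen red cell and stick a bead on its apex. Set stiffness to 0.1 to 0.3 pN/nm, calculated from suction and the pipette, cell and contact radii. At 0.25, your 10 pN is just 40 nm, so track at around 1 kHz or faster and rezero the pressure often.

Touch the T cell at 10 to 20 pN for 0.1 s, retract at 1,000 pN/s, and hold at 10 pN until release. Dilute the pMHC until under 20% of touches stick, giving about 90% single bonds. Log breaks during loading too.

Aim for a few hundred lifetimes across ten or more cells at one temperature. Run ligand-free and irrelevant-peptide beads daily, and use TCR blocking to confirm specificity. If few bonds reach 10 pN, try 5 pN or the zero-force thermal fluctuation assay.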